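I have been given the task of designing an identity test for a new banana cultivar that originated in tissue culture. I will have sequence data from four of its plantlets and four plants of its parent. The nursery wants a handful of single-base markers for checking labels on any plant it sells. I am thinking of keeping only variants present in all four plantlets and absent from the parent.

Would that filter discard anything I need? It would be risky in a search for megabase-scale allele losses, because cultured plantlets can differ or be chimeric, and one exception removes a real event.

But the nursery wants point markers that work on every plant. A variant confined to some plantlets would cause the others to be misidentified, so dropping it is exactly right. I will require agreement across all four, check that the parent lacks each variant, and validate the chosen markers in independent plants.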